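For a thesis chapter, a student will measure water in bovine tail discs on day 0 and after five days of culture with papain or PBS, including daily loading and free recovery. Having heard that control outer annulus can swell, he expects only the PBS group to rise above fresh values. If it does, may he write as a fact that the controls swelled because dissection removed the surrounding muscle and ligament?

The usual analysis subtracts vehicle from treated water content, which discards the starting level. Let F be fresh water content, and let v and p be the changes during vehicle and papain culture. The final readings are V = F + v and P = F + p, so

P − V = p − v.

A negative gap therefore arises even when p is zero, provided the controls swell. Measuring F separates the changes:

v = V − F, and p = P − F.

This step assumes that day 0 discs represent the others' starting state, which is why discs are randomized within animals and washed alike. Obtain each regional value as 100 × (wet − dry)/wet after lyophilizing to constant mass.

Nothing in these equations identifies a cause. Losing muscle and ligament is one possibility, but injection, loading and elapsed time also enter v. Likewise, p near zero might conceal water loss offset by swelling.

Because laboratories disagree on the pattern, he must check that his own v is positive. He should then report each region against both references, state any swelling as an observation, and offer tissue removal only as a possible explanation.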